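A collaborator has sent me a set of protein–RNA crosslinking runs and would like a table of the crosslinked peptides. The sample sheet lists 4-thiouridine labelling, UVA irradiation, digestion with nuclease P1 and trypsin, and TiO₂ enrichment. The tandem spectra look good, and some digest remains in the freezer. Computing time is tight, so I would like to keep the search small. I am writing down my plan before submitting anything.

A table produced in a hurry could lack its biggest category of crosslinks and still pass the false discovery filter. That filter limits wrong answers and tells me nothing about masses I never offered. If I reasoned only from P1, I would give each nucleotide one phosphate, whereas a lone nucleotide with two can dominate after this enrichment.

My minimum is therefore two cleavable adducts, both lacking H₂S: C9H12N2O11P2 at +385.9916 Da and C9H11N2O8P at +306.0253 Da. I can pilot dinucleotides and sulfur-retaining forms on one file, but they cannot stand in for the diphosphate. The pilot will also show me our actual distribution, which matters because the evidence for dominance comes from a single laboratory.

I will leave protein phosphorylation switched off, although a phosphopeptide plus the smaller adduct would have an identical precursor mass. To exclude that reading, I want several fragments showing unphosphorylated serine, threonine and tyrosine. I will also request lambda phosphatase treatment of the spare digest. Ordinary phosphopeptides, searched separately, should mostly go, while a phosphate on the nucleotide should stay.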